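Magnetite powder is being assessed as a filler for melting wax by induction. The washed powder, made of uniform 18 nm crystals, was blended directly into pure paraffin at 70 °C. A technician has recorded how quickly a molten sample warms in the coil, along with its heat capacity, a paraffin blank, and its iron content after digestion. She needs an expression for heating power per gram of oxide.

Energy balance gives P = C × dT/dt, where C is heat capacity and the slope is corrected for the blank and losses.

Digestion measures core iron plus any iron outside the cores. That second term matters after warm citric acid treatment, whose etching products barely heat, and core mass must then come from magnetometry. Paraffin does not dissolve magnetite, so here the term vanishes.

Because magnetite is about 72% iron, oxide mass equals assayed iron mass divided by 0.72. The ordinary expression follows: specific loss power = 0.72P/(grams of iron in the heated sample).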